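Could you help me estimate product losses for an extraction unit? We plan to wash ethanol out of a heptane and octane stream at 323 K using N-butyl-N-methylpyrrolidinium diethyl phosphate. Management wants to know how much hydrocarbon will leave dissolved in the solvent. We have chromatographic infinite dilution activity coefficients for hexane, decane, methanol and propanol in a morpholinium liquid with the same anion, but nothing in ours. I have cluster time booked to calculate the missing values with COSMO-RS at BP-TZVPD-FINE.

Your loss estimate depends most on the calculation level, so settle that first. A sparingly soluble hydrocarbon's mole fraction in the solvent is roughly its mole fraction in the hydrocarbon phase divided by γ∞. In liquids like yours, FINE tends to put alkane γ∞ about ten times too high, which would hide most of your loss.

Begin with the cheapest level, BP-SVP-AM1, for heptane and octane. It usually comes closest, though it runs low, and BP-TZVP runs lower still. Keep FINE for ethanol, since it does best for alcohols, ketones and ethers. Extra computing shifts the bias without reliably shrinking it, probably because the interaction model limits accuracy. Results differ between labs, so check these choices as follows.

1. Calculate your measured solutes in the morpholinium liquid at all three levels. Prepare solutes and ions to match each parametrization. BP-SVP-AM1 needs AM1 geometries followed by BP/SVP COSMO single points.
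2. If the ions are separate components, halve γ∞ to reach the experimental ion-pair basis, unless the software already has.
3. Calculate d = ln(predicted/measured). For alkanes and alcohols separately, find the mean of d and its root mean square, √(Σd²/n).
4. Give each family the level with the smallest root mean square. Percentage errors favor low predictions, and a correct ranking can conceal a tenfold error.
5. Use those levels for your pyrrolidinium liquid. Multiply each dissolved hydrocarbon mole fraction by the extract's molar flow for a first loss estimate, valid while the extract is dilute.
6. Repeat with γ∞ doubled and halved, or over a wider range if your errors demand it. A low γ∞ overstates the loss.
7. Before changing the operating temperature, check the slope of ln γ∞ against 1/T with measurements, because its predicted sign can be wrong.

If the economics change within that range, measure heptane and octane in your own solvent.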